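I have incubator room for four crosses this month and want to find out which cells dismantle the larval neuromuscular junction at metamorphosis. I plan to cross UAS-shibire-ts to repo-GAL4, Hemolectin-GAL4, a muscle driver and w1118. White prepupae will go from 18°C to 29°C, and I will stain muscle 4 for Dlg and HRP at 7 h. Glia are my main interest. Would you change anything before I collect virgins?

None of your four crosses gives you repo-GAL4 without shibire. That driver can leave roughly half to two-thirds of junctions undismantled under your conditions, while UAS-only animals look almost normal. You could see a striking glial phenotype that owes little to shibire.

Postpone muscle and hemocytes, and use the four spaces this way:

1. Cross repo-GAL4 to UAS-shibire-ts.
2. Cross repo-GAL4 to w1118, assuming that is your background strain.
3. Cross UAS-shibire-ts to w1118.
4. Cross Gliotactin-GAL4 to w1118 to assess a possible replacement.

Shift them together and keep the Dlg and HRP scores separate. For each marker, subtract the higher arrest frequency of crosses 2 and 3 from that of cross 1, with an interval that allows for clustering within animals.

The high baseline is known from limited evidence, so let cross 2 tell you how your stock behaves. If it arrests heavily, backcross it or move to Gliotactin-GAL4, provided cross 4 shows little arrest. When you return to the other tissues, give each driver its own w1118 cross too.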